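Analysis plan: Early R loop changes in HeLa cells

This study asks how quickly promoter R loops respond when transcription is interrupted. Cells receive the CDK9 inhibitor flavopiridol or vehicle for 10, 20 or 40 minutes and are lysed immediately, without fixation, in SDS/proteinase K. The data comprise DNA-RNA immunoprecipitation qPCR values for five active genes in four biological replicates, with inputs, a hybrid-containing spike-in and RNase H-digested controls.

These values arise from hybrids that were present at lysis, stayed intact through extraction and were captured by the antibody. A treatment comparison is therefore fair when hybrids survive preparation equally well in both arms.

That condition can fail with topoisomerase I poisons such as camptothecin. SDS converts the trapped enzyme complexes into permanent nicks, which appear to destabilize adjacent hybrids, and about 15 minutes of drug-free resealing is then needed before lysis. Flavopiridol acts by inhibiting a transcriptional kinase and is not a topoisomerase I poison. Immediate lysis is appropriate, and a washout could blur the time course by allowing transcription to resume.

The samples will be analyzed as collected. Each locus's percent input will be divided by that of the spike-in. Each treated value will then be divided by its time-matched vehicle value within the same replicate. We will report mean log2 ratios with 95% confidence intervals for each gene and time. Decreases in RNase H-sensitive signal will be interpreted as decreases in cellular hybrids.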